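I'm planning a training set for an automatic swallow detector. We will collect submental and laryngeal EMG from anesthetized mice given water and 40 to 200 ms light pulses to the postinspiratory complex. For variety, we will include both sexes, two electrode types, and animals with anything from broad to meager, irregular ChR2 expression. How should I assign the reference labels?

Some of your examples will come from a sequencing network that is only fractionally activated. That can deliver all the ingredients of a behavior in the wrong arrangement. If the poorly expressing mice supply such traces and you label them swallows, your detector will learn to overcount while scoring well against your labels.

Early evidence indicates that sparse, uneven expression can evoke clear bursts on both channels, with the laryngeal peak arriving first and the activity lasting only while the light is on.

Use four labels. Reserve "swallow" for events that peak submentally first, like that animal's water swallows, outlast short pulses and hold their duration as pulses lengthen. Use "atypical mixed" for reversed bursts that lengthen with the pulse, "laryngeal activation" for pulse-tracking activity that is mainly laryngeal, and "no response" for silence. Flag ambiguous traces, and keep the atypical ones as explicit examples of what the detector must not call a swallow.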